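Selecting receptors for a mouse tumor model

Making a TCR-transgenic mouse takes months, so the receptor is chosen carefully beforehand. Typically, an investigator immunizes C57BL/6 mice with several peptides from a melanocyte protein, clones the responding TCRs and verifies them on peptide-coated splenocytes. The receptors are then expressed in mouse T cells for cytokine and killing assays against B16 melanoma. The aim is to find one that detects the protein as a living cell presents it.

A negative coculture reflects the target as well as the receptor. B16 may display too little of one epitope to trigger a moderately avid TCR, even while activating TCRs against others. Coating it with peptide cannot expose this gap, because processing is bypassed.

The first screen should therefore span both antigen abundance and cell type. Alongside B16, use a derivative overexpressing the full-length protein and an unrelated line, such as MC38, expressing the same construct. Verify the restricting MHC molecule on each, and include antigen-negative partners. Measure IFN-γ and survival with one TCR-positive effector for every one to fifty targets.

A silent receptor is rejected only where another against the identical epitope responds specifically. Receptors that attack antigen-negative partners are also rejected. Compare the rest functionally within each epitope, then confirm them on the intended tumor.

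Support for this practice is narrow and comes from human TCRs against HBV. To test the explanation in mice, titrate antigen within one line, then compare lines with similar antigen and MHC expression.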